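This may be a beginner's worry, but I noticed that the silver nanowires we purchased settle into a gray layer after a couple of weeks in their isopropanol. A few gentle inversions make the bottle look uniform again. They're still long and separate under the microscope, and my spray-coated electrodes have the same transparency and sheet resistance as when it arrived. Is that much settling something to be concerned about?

No, that's normal for silver nanowires. Silver is about thirteen times as dense as isopropanol, and the wires are large enough to sink over days to weeks, so even a perfectly good bottle forms a gray layer. What matters is whether they come apart again, and yours do. Long, separate wires and unchanged transparency and sheet resistance are exactly the checks I'd have suggested, so carry on using them.

A few habits will keep your coatings consistent:

- Invert the bottle gently until no layer remains on the bottom, just before taking each portion. Drawing from a partly settled bottle changes the concentration of both your sample and the remaining stock.
- Swirl the spray reservoir between passes during a long session, and make dilutions fresh on the day.
- Stick with hand mixing or a slow roller. Sonication can break the wires, and shorter wires need more silver to give the same sheet resistance.
- Keep the bottle tightly capped and dark, at the supplier's recommended temperature. If it's refrigerated, let it warm before opening so that water doesn't condense inside.
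- Wipe the neck before recapping, because dried wires redisperse poorly and can fall back in as flakes that block the nozzle.

There's no need to keep the bottle mixing between uses or to add a dispersant, which could leave more insulating material at the wire junctions.

The time to take another look would be if clumps survived mixing, or if sheet resistance began creeping up at the same transparency. Jotting down those two electrode readings for each run will give you plenty of warning as the bottle ages.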